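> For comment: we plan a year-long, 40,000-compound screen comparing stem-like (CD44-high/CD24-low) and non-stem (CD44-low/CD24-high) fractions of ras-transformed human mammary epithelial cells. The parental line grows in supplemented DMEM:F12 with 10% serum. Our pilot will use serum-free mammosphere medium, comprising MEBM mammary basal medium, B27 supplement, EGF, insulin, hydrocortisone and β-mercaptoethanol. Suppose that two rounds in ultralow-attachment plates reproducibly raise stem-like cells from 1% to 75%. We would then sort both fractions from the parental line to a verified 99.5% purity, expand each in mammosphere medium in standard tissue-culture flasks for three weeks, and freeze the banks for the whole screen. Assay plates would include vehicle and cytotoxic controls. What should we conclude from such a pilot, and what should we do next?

The pilot differs from parental culture in two major ways: the cells lose attachment, and they move from serum into a different medium. It is tempting to credit the enrichment to growth in suspension, but the design cannot separate these causes. That matters because the same medium would then be used to expand the fraction that must remain non-stem.

If suspension alone is responsible, standard flasks might preserve both fractions. Nothing stated shows this, and attachment may itself be poor without serum. If the medium favours stem-like cells, sorting offers little protection. A rise from 1% to 75% is about a 300-fold change in odds, which would take a 0.5% stem-like contaminant to roughly 60%. The actual contamination may be lower, and three weeks in flasks need not equal two rounds of spheres, but much weaker selection would still spoil the bank. If the medium instead induces the stem-like state, even a perfect sort would fail. Transformed mammary epithelial cells are known to switch states, so the stem-like fraction could also drift the other way.

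Using one medium for both fractions does not remove the problem, because it could drive both towards the same mixture. The verified purity describes cells three weeks before freezing. Vehicle and cytotoxic controls would behave normally in two nearly identical banks, so a year could pass with few selective hits and no sign of the cause.

The pilot therefore shows only that the combined conditions enrich the marker phenotype. Convergence of the banks is unproven, but likely enough that banking for the screen should wait.

The next step is a small rehearsal in which both sorted fractions are expanded for three weeks in standard flasks, in mammosphere medium and in the parental serum medium side by side. CD44 and CD24 should be measured weekly, then again after thawing and an assay-length culture. The banks should be made in whichever medium keeps the fractions distinct, and if neither does, the screen should use freshly sorted cells.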